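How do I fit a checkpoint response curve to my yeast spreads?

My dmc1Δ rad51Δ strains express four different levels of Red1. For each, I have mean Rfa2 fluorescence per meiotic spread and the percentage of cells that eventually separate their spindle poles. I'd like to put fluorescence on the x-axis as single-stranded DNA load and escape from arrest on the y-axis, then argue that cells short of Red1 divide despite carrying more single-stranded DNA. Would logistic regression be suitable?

Fix the x-axis before choosing a curve. Whole-spread Rfa2 can include large clumps lying where there is little DAPI. They also form in rad50S cells, whose breaks go unresected, so they cannot be counted as resected DNA. Their frequency rises as Red1 declines, which could push your escaping strains rightward on the plot. Ordinary background subtraction leaves that bias intact.

Rebuild the measurement this way:

1. Process a rad50S counterpart for each Red1 level in the same staining batch. Premeiotic or break-free cells might lack the aggregates.
2. Select Zip1-positive nuclei from times before spindles separate, taking particular care with strains that escape.
3. Outline each entire spread, then mask its chromatin separately without filling gaps or expanding edges.
4. Use the rad50S images to choose large-area and low-DAPI criteria for clumps, and apply them to coded files. Don't filter on brightness, because hyper-resected tracks are bright too.
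5. Report the percentage of nuclei with clumps, from 100 or more per strain. Retain those nuclei, or you will sample each genotype differently.
6. Sum the chromatin signal outside clumps and subtract retained area times background per pixel.
7. Estimate contamination as background-subtracted clump signal over background-subtracted whole-spread signal. There is no established figure to borrow.

Use the images only if rad50S falls close to baseline and strain differences persist across sensible thresholds. Even then, this masking has not been validated as a resection assay.

Your claim therefore needs a hotspot Southern. Look for downward smearing of break fragments and for bands above the parental fragment, produced when long tracts eliminate restriction sites. Calculate upper-band signal divided by lane signal, minus the time-zero fraction. Determine break levels independently, since DNA load depends on number as well as length. Then compare escape with those physical measurements. A matching trend alone would not validate your original axis.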